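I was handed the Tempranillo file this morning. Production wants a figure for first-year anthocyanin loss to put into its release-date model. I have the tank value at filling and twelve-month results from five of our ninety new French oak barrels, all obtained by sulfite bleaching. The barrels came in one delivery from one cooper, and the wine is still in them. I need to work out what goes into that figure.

First I must establish how well five barrels fix the final mean, since the loss inherits its error. Bleaching leaves a small subtraction remainder in aged wine, so the between-barrel coefficient of variation (CV) can be 30–50% despite uniform color. At 40%, my 95% interval, t × CV/√n, is about ±50%, and reaching ±15% takes thirty barrels.

Before sampling more, I'll compare HPLC on the same five. It may give 3–10%, although that advantage is unexplained and thinly supported. Switching would also require a comparable filling value.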